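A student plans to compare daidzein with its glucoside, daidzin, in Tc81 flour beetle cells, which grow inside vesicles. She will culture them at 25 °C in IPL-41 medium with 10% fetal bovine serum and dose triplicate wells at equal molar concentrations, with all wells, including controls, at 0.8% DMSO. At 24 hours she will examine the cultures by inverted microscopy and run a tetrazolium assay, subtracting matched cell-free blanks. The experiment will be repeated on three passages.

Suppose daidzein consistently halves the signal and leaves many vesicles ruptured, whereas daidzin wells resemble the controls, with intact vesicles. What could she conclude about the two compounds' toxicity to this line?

The obvious reading is that daidzein is toxic to Tc81 cells at this dose, while an equal molar dose of daidzin has no detectable effect. Two different observations support it: the tetrazolium signal shows less metabolic activity, and microscopy shows physical damage. The cell-free blanks account for colour or dye reduction from the compounds themselves, and repetition across three passages makes a single poor culture an unlikely explanation.

The solvent could undo this reading if it were responsible for the damage, since DMSO can stress cells and affect membranes. For that to explain the difference, however, the daidzein wells would need to have received more of it. Every well contains 0.8%, a level that cultured cells commonly tolerate for a day, and both the control and daidzin wells keep their vesicles intact at that concentration. Any background effect on metabolism is already included in the control value against which the halving is measured. DMSO therefore cannot account for damage that appears only with daidzein.

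The straightforward reading holds. She can conclude that, at the tested concentration over 24 hours, daidzein is more toxic to this line than its glucoside, reducing metabolic activity by about half and rupturing many vesicles, while daidzin shows no detectable toxicity by either measure.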